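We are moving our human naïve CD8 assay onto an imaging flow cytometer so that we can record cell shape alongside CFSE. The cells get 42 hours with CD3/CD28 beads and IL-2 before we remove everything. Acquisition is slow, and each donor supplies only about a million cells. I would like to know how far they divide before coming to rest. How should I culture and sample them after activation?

The final division count comes from late samples, and it is only trustworthy if enough cells are still alive then. Secreted IL-2 needs blocking because it varies between cultures, but blockade alone would leave you imaging mostly dead cells.

So supply IL-2 along with the blockers. After two washes and a baseline count, use complete medium containing MQ1-17H12 anti-IL-2 (5 µg/mL), the CD25 blocker basiliximab (1 µg/mL), and human IL-2 (31.6 U/mL). That is more cytokine than the antibodies neutralize, yet it sustains survival with essentially no added division.

Measure absolute live counts daily for four days. Divide the count in generation i by 2^i to get C_i, then take the peak of Σ(i × C_i)/ΣC_i over time.

Reserve cells for plain-medium and blockers-only controls, since just one laboratory's experience supports these amounts. Relative to blockers alone, late ΣC_i should improve, while Myc loss and mean divisions should agree wherever both are measurable. Cut the IL-2 back if the cells divide further.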